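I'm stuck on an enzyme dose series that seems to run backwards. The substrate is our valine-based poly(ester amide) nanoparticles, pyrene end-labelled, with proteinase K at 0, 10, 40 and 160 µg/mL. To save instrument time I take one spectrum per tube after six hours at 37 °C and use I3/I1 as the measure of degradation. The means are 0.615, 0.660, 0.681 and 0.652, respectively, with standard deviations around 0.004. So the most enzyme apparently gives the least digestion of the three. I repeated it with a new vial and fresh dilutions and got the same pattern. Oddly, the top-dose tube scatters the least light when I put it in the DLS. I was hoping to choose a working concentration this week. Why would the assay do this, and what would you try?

Your top dose is probably digesting the most, as its low scattering suggests. In these particles I3/I1 rises from a water-like start, but can then peak and partly fall back, possibly as the fragments aggregate. At six hours, 10 µg/mL is probably still climbing, 40 is near its peak and 160 is well past it, so one reading can't rank them.

Run 40 and 160 µg/mL with readings at 0, 15, 30 and 60 minutes, then hourly, alongside DLS count rate at a fixed attenuator. An earlier peak and fall at 160, perhaps around the first hour, would confirm it. If that curve simply stays lower, check an enzyme-only blank for background, and look for sediment, since aggregation can also reduce scattering.

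I'd provisionally choose 40 µg/mL, or 160 if you need shorter runs, and compare rates by time to the peak. The peak can come before digestion is complete, so don't treat it as the endpoint. If the ratio remains awkward, use the time to lose half the scattering.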